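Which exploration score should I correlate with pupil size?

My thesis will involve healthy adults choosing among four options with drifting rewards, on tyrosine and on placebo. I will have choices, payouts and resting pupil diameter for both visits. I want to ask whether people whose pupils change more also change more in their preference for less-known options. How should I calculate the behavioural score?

Most people would export exploration shifts from a model with a previous-choice bonus. Yet in healthy adults on this task, that model puts tyrosine's effect near zero, while a better-fitting decaying choice trace gives a borderline decrease. Your correlation would rest on that modelling decision.

Fit P ∝ exp[β(μ + φU + ρH)] hierarchically, with treatment shifts. Here β is consistency, μ is learned reward, U counts distinct alternatives tried since the option was last picked, and φ and ρ weight exploration and repetition. Start H at zero each session and update H ← H + α(chosen − H), coding chosen as 1 or 0. Compare α = 1 against α estimated between 0 and 1, using leave-one-out prediction. If the φ shifts disagree, fit both models to simulated shifts in φ, ρ and α, alone and jointly.

The poster replies, "Is the trace guaranteed to give me the right scores?"

No, better fit doesn't prove that shifts are recovered, so include individual differences in your simulations. Correlate the trace scores if that model fits better and separates the shifts. Otherwise, report the correlation under both models.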